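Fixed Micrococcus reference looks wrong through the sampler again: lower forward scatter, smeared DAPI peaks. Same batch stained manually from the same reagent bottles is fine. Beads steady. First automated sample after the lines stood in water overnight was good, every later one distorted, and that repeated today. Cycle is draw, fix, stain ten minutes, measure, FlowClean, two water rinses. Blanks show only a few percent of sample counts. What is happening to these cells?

My best bet is that FlowClean is carrying over and damaging them, especially if you use it neat or even at 10%. The only good sample is the one with no cleaning step just before it, and the overnight soak gives residue time to leach out. Droplets probably survive two rinses, and fixed cells are still vulnerable to the cleaner's protease and detergent. Ten minutes of exposure could alter their envelopes or break up Micrococcus tetrads, lowering scatter and making DAPI staining uneven. Beads are much tougher, and blank counts won't reveal chemical residue.

The quickest test is to flush thoroughly, soak overnight, and run the reference four or five times with water replacing FlowClean. Then restore FlowClean for one cycle and run it again. If the pattern holds until that point, you have your cause. For confirmation, hand-stain aliquots spiked with about 0.1% and 1% FlowClean to mimic residue and look for the same distortion.

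The simplest fix is to dilute FlowClean to 1% (5 mL plus 495 mL ultrapure water) and keep both rinses. That leaves far less residue and removes cells about as well as stronger cleaner. Check it against your manual prep, since species may differ in sensitivity. If it still distorts, try five or six rinses and a buffer prime, making sure they reach everywhere the cleaner does, especially the syringe and staining chamber, or move FlowClean to the end of the session, followed by a long water flush. Check that the chamber drains fully, and replace the rinse water in case cleaner has got into it.

If distortion persists without cleaner, suspect fixative left in the chamber or being overdosed. Overnight water in the reagent lines could dilute the first dose and spare that sample. Your reference is already fixed, so substitute buffer for the fixative, and if that helps, check the delivered volume and its removal or dilution before staining. Failing that, collect a sampler-prepared aliquot and measure it manually. A normal result points to transfer or flow rate, while a distorted one points to dosing or mixing.

Recheck the blanks after changing the wash. Expect a few percent carryover to remain, which can matter for rare populations. Meanwhile, stain important samples by hand and treat the earlier automated fingerprints as suspect.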